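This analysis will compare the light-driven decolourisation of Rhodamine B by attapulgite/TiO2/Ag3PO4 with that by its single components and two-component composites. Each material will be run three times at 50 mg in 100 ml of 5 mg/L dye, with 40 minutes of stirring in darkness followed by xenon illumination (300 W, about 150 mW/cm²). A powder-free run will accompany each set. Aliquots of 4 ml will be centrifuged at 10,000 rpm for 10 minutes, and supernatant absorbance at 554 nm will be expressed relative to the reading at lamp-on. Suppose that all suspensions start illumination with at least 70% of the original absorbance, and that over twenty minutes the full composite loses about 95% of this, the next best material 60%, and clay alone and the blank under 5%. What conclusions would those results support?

Each vessel holds 0.5 mg of dye, roughly 1 µmol, so the first question is whether the powder could simply adsorb it. Dark uptake removes at most 0.15 mg, or 3 mg/g, in forty minutes, and referencing to lamp-on excludes that loss. To mimic the result, the composite would need to take up at least another 6.6 mg/g in twenty minutes. That requires uptake to accelerate more than fourfold just when it should be slowing as sites fill and the solution depletes. With clay alone losing under 5% during illumination, adsorption is an implausible explanation for the large decline.

The silver inventory matters for a different reason. Even 10 mg of Ag3PO4 would contain roughly 70 µmol of silver, far exceeding the dye. Light could reduce a few percent of it to metal while oxidising enough dye to remove the colour, without noticeably exhausting the powder. This leaves the comparison intact, but means that one run cannot demonstrate sustained catalytic turnover.

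Absorbance at 554 nm also falls when Rhodamine B loses ethyl groups or its chromophore is broken. Both need far less oxidation than conversion to carbon dioxide, so extensive colour loss can leave most of the organic carbon in solution. This limits claims about mineralisation, but decolourisation is the stated endpoint.

The results would therefore support light-driven decolourisation by the full composite, faster than by any other tested material at equal total mass, with negligible direct photolysis or activity from clay alone. Assuming first-order decay, the rough rate constants are 0.15 per minute for the composite and 0.046 for the next best material, about a threefold advantage. The results would not by themselves establish mineralisation, reusability or a particular charge-transfer mechanism.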